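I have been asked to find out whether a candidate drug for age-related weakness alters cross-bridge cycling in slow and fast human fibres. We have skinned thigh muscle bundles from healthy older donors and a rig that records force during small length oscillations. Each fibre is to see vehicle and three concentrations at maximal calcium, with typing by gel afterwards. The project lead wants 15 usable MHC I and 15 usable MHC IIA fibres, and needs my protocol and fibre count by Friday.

I should run this at 37°C and test about 49 fibres, with no special surplus of fast ones. IIA fibres are known for deteriorating when warm, but that probably depends heavily on how they are attached and moved. With fixed ends, a cool first activation and tiny oscillations, I can expect about 95% of either type to last three minutes. Cooling would leave me unsure whether the drug acts the same way in the body.

I will keep all the precautions, since their separate contributions are unknown.

1. I will fix both ends with dye-marked glutaraldehyde, 1–2 mm apart, and put fresh T-clips on the fixed tissue.
2. My solutions will contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. I will set sarcomeres to 2.65 µm, activate maximally at 15°C, relax, and reset the length.
4. I will warm the relaxed fibre over 1–2 minutes, rezero force, and pass through low-EGTA pre-activating solution.
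5. Provided the drug washes out quickly, I will record plateau tension in the four solutions in random order. Without relaxing, I will repeat that order with oscillations of 0.05% of length at 3–200 Hz, for about 40 seconds each.
6. I will fit the modulus with Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), where ω is angular frequency and α = 1/s. My outcomes are the force-production rate, 2πb, and the detachment rate, 2πc.
7. I will reject poor fits and fibres losing over 10% of tension across a sweep.

MHC I, at perhaps 35% of fibres, sets the count. Allowing a cautious 12% loss gives 15/(0.88 × 0.35), or 49, plus spares for dissection.

These survival figures have a narrow basis and do not cover this drug, so I will compare tension loss across types and concentrations. If exclusions clearly exceed 12%, I will examine my fixation and handling first. Any longer activation would need its own pilot.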